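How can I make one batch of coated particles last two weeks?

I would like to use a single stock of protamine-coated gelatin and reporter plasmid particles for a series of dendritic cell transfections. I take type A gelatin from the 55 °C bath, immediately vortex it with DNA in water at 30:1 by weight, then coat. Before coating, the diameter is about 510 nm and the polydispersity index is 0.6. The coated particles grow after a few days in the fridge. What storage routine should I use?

Fix the assembly first, because your particles are already large and uneven before storage. Adding DNA to 55 °C gelatin roughly doubles their size, and refrigeration will not undo that.

Keep dissolving at 55 °C, but let the gelatin (3 mg/mL) and plasmid (100 µg/mL) both settle at 37 °C. Pipette the DNA into an equal volume of gelatin and vortex at top speed for a minute. Look for 150–200 nm and a polydispersity index around 0.2. Check zeta potential too. If your mixture is neutral and clumps, screen 20:1 to 100:1 for a slightly charged one.

Next, before adding protamine, give the particles 30 minutes at 55 °C followed by 5 minutes at 0 °C, four times in total. Once the complexes exist, this treatment stabilizes them without chemical crosslinking. Then coat them and store them at 4 °C.

That can extend size stability from days to a few weeks. The evidence is limited, so measure size before each use and compare transfection by stored and fresh batches before relying on one stock.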